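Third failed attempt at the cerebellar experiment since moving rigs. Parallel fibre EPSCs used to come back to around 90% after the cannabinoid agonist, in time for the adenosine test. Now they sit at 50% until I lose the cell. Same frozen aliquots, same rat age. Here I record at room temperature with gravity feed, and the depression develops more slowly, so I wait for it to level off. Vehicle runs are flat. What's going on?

Most likely the agonist is no longer clearing from the slice. Assuming it's WIN or something similarly lipophilic, a brief pulse under fast, warm perfusion can wash out, but waiting for a plateau loads the tissue with more drug, and the new conditions slow its removal. Flat vehicle runs argue against rundown.

I'd address these in order:

1. The exposure is longer. Go back to your old application time, even if the EPSC is still falling. This shows sensitivity, though it underestimates maximal inhibition.
2. The bath is colder, which slows both onset and recovery. Match the old temperature, typically 32 to 34 °C if it was heated.
3. Exchange may be slower, or the tubing may be releasing drug. Measure the flow, at least match the old rate, lower the bath volume, and fit a short, separate PTFE drug line. If the old settings are lost, try 1 µM WIN for 2 minutes at 10 to 12 ml/min and 32 °C. That's a hippocampal recipe, so verify recovery at parallel fibres.

Check clearance with dye first, then try one cell with the old timing, temperature and flow. If it sticks again, add 2 to 5 µM AM251. Recovery points to continued CB1 activation, whereas no recovery suggests lasting depression, although reversal can take 20 minutes or more.

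The surest way to finish the experiment is to test adenosine first, since it washes out in minutes, and give the cannabinoid last. If the order matters and washout still fails, use the AM251 chase routinely, with matching controls. Either way, take a fresh slice each time and flush the lines with ethanol, then water.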